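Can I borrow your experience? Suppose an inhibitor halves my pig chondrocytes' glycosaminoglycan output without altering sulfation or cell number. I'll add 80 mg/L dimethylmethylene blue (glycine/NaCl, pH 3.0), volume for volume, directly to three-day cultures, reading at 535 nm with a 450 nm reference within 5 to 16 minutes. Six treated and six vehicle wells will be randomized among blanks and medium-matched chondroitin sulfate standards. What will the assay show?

We can work from what the dye sees. At pH 3, it responds mainly to sulfated glycosaminoglycan, gaining absorbance near 535 nm as it binds. With sulfation and cell number unchanged, halving output should halve the binding sites that the cells contribute. The matched blanks and standards account for the medium.

Timing deserves a look, because the complex aggregates and eventually precipitates. To erase or invent a twofold difference, though, drift would have to be large and fall unevenly on the groups. A reader covers these few wells in roughly a minute, their positions are randomized, and the standards age alongside them. Within our 5 to 16 minute window, we would expect modest, mostly shared drift, far smaller than the effect.

Could we run out of dye by mixing volume for volume? Our reagent is five times the classic 16 mg/L recipe, leaving 40 mg/L, or roughly 100 micromolar, in the well. As a rough estimate, that accommodates a few tens of micrograms of glycosaminoglycan per millilitre of culture, which suits ordinary three-day cultures. Unusually dense cultures could reach the plateau and compress the difference, but nothing here suggests that, and we would see it from where the vehicle wells fall on the standard curve.

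So we expect the treated wells to give a clearly lower A535 minus A450, corresponding to about half the vehicle wells' glycosaminoglycan when read against the chondroitin sulfate standards. The raw reading will fall by less than half, because free dye also absorbs at 535 nm. The roughly 50% reduction will appear once we subtract the blank and convert to concentration.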